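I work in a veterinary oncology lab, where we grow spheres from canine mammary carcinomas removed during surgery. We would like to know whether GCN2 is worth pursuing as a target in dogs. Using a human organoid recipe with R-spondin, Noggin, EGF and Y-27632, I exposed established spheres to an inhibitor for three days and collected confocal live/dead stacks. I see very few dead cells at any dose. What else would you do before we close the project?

A dead-cell image reflects both the injury a drug causes and any protection the medium provides. Your recipe includes Y-27632, a ROCK inhibitor that can all but eliminate the core killing caused by GCN2 inhibition in human colon cancer spheres. That rests on sparse evidence, and labs do not all get the same results, so you will need to find out whether it applies to canine mammary tissue.

The essential experiment has four groups per dog. Let spheres compact for about three days, rinse Y-27632 out of half, and give each half either drug or vehicle. Confirm that the rinsed vehicle group tolerates the change and keeps a comparable size and density. Leave the nutrients alone, since cells deep in a compact sphere can already be short of them.

Collect your stacks after 72 hours. Measure the dead-cell channel in the core and outer layer, correcting each as integrated density − (measured area × mean background). Judge each drug group against the vehicle sharing its medium. An increase found only without Y-27632 means the supplement was hiding a response. Follow up with a cleaved caspase-3 antibody validated for dogs.

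Sequence TP53 too, because colon cells appear to need it intact to die this way, and mutant tumours may remain negative. Include a TP53 wild-type spheroid known to respond.

Should your spheres still survive, starve some cells and see whether the drug prevents ATF4 from rising. Avoid using death without glutamine as proof of activity, since labs find either killing or protection under glutamine restriction. Any exploration of that needs starved vehicle controls and GCN2 knockdown.

Measure sphere growth as well. GCN2 can promote proliferation without ATF4, and inhibitors vary, so use knockdown here too. Until the four groups are compared, describe these tumours as showing no killing with Y-27632, with their sensitivity still open.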